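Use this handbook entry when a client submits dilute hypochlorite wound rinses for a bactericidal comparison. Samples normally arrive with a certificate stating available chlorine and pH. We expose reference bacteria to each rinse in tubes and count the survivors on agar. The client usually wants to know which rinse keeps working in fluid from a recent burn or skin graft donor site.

1. Suspend bacteria in sterile broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2). Peptides mimic exudate's chlorine consumption, whereas low albumin alone exaggerates killing.
2. Hold 1 mL with 1 mL of 3 g/L albumin for two minutes. Omit erythrocytes, which can mask activity even at realistic protein levels.
3. Add 8 mL of rinse. The resulting 2 g/L peptone and 0.3 g/L albumin approximate tenfold-diluted acute exudate.
4. Neutralize at 1, 5 and 15 minutes to detect delayed killing.
5. Cross-check with real exudate when available, because evidence remains thin.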